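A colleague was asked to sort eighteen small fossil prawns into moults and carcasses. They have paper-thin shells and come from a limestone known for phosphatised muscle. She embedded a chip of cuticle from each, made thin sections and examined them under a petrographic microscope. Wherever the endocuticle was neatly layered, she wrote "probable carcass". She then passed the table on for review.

Reading intact layers as a carcass is a rule borrowed from thick-shelled lobsters, and prawn moults can keep even their fine inner laminae. How often is unknown, so "probable" is unsupported. Change those entries to "indeterminate" and return to the slabs. Confirm that comparable prawns from these beds routinely preserve muscle, then search each body under visible and 365 nm light, remembering that cuticle glows too. Muscle means carcass. Its verified absence from a well-exposed body means moult, most confidently when only the carapace is missing and burial was quiet and quick.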